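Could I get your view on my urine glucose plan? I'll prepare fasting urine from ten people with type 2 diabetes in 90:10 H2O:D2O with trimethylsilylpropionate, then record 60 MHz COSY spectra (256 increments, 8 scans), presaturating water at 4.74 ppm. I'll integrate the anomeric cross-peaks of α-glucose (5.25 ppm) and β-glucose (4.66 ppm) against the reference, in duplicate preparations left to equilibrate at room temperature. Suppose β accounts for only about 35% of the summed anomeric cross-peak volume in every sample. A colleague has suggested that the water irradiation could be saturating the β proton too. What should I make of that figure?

I picture a glucose molecule in this urine. It has spent hours in the bladder and longer on the bench, opening and closing its ring, so the population should have reached about 36% α and 64% β. Incomplete mutarotation is unlikely, and diabetes does not shift that equilibrium.

Then it enters the magnet. At 60 MHz, its β anomeric proton sits only 0.08 ppm, or 4.8 Hz, from the irradiation. Since that signal is a doublet split by about 8 Hz, one line lies within roughly 1 Hz of it. Before every scan, a field strong enough to suppress water erases much of this proton's magnetisation. The α proton, about 31 Hz away, suffers much less, and the reference is essentially untouched. Ring opening is far too slow to even out the loss. Moving the β:α ratio from 1.8 to 0.54 requires about 70% relative attenuation, which I find entirely plausible. Duplicates would reproduce it faithfully.

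I also wonder about COSY transfer, since cross-peak volumes depend on coupling and relaxation. However, β's larger coupling, 8 Hz against roughly 4 Hz, would usually favour it, making this a poor explanation for the deficit.

I think your colleague is right: the 35% is a measurement artefact, most likely from saturation, and summing the peaks would underestimate glucose. I would confirm this by lowering the presaturation power on an equilibrated glucose standard and watching β recover. Then I would quantify from the α cross-peak alone, calibrated against equilibrated standards in urine under identical acquisition conditions.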